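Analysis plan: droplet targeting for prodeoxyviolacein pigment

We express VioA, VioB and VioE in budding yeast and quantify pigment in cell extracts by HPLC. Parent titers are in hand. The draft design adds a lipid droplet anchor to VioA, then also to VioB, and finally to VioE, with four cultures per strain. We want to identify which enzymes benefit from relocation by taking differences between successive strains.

In this series, VioE reaches the droplet only after two other fusions occupy it. Because anchored proteins appear to compete for space, the final difference would mix VioE's benefit with crowding and any damage from tagging.

We will replace the series with strains carrying one anchor each. VioE comes first, as its substrate has the strongest preference for oil, and it will be tested facing inward and facing the cytosol. VioA will face only the cytosol, since burying it could cut off its tryptophan supply. VioB is deferred because anchoring it can lower output. Microscopy will establish localization, and proteinase K blots of gentle lysates will indicate orientation.

Each single fusion will be scored against the parent. Helpful fusions will then be combined, and we will report combination titer divided by best single-fusion titer, with a confidence interval. A ratio below one, weaker protein bands and partial rescue by oleic acid would together support competition. This loss is not seen in every laboratory, so the test will be two-sided.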